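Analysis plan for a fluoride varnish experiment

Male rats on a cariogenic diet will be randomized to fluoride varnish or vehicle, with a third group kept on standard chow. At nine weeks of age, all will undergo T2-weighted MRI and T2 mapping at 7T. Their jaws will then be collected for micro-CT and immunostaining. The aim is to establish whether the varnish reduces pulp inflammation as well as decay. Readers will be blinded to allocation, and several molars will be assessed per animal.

We will first define the normal extent of horn brightness in sound nine-week molars and judge every other tooth against it. Healthy horns are almost always bright and resemble horns under moderate caries. Counting them as inflamed would make both arms appear diseased and conceal any benefit. Some sound teeth will be excluded from this reference set for later testing.

A separate reader will use micro-CT to identify lesions reaching middle-third dentin, inner-third dentin or pulp.

The main imaging outcome will be the pattern across adjacent slices. Teeth will be classified as having horn brightness only, wider coronal brightness, or a dark zone around an exposure. These will be interpreted respectively as indistinguishable from normal, suggestive of spreading inflammation, and suggestive of severe inflammation. Comparisons between arms will account for clustering of teeth within rats.

Peak signal will be descriptive only. It does not rise detectably as inflammation spreads, and it falls at exposure, so an arm with more exposures could falsely appear healthier. We will divide the pulp maximum directly beneath each lesion by the deep masseter maximum on that slice. Using maxima limits the influence of dentin, and using a local region prevents surrounding bright pulp from obscuring darkness. T2 maps will be checked for muscle stability across animals and arms.

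An exploratory outcome will be the proportion of coronal pulp above a muscle-normalized threshold. The threshold and normal range will be fixed from the reference teeth before unblinding. This measure has not been validated.

Because the imaging patterns have limited support and unknown accuracy, we will require the withheld sound teeth to score negative and will examine matched sections. We expect CD43- and CD68-positive cells to be absent in sound horns, to accompany widening brightness and to collect in dark zones, with MMP9 restricted to those zones. Any claim that varnish prevents early pulpitis will rest on histology.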